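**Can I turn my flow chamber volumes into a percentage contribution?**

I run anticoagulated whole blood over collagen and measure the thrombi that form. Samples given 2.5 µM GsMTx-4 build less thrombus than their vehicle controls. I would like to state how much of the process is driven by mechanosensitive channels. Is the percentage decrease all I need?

**Best answer**

The concentration you used also takes about 40% off platelet P2X1 calcium responses. Because this ATP-activated channel helps build thrombi in whole blood, your decrease may give mechanosensitive channels too much credit.

Repeat the experiment with P2X1 shut off on both sides, comparing 1 µM NF449 alone (N) against NF449 plus 2.5 µM GsMTx-4 (NG). For each donor, 100 × (1 − NG/N) tells you what percentage of the remaining thrombus GsMTx-4 removes independently of P2X1. Make clear that your denominator is the volume with NF449 alone.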